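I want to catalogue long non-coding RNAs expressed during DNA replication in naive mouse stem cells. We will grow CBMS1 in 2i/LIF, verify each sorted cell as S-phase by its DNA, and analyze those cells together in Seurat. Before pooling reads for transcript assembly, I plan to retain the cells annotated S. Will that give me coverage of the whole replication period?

It would give you a thin catalogue biased toward early S. Scored alone, S-phase CBMS1 cells are mostly called G1, Seurat's fallback when both scores are negative. The few S calls are early S, and the few G2/M calls are late S, so choose cells by their DNA.

If you later want to order cells through replication, one workable option is to sequence DNA and RNA from the same cells and derive markers against the fraction of the genome replicated. For the catalogue, pool every good-quality, DNA-verified cell.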